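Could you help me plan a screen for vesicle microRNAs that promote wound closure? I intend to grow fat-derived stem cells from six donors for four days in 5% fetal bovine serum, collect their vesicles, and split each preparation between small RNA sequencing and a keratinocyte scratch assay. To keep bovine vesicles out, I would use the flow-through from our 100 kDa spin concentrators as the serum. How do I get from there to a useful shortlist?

Spin concentrators are a common way to clear serum, but they hold back about nine tenths of the protein too. At 5%, expect poor growth and a smaller harvest, which would compromise both your readouts. The cells may be short of growth factors, or perhaps of attachment factors.

Settle the medium first. Add one volume of 50% w/v polyethylene glycol (PEG) 6000 to four volumes of serum. After a night at 4°C, centrifuge for 30 minutes at 1,500 × g, sterile-filter the supernatant and use it at 5%. You will remove roughly 95% of the particles and keep about four times the protein that filtration leaves.

Next, compare day-four cell counts in this, your flow-through and untreated serum, remembering that PEG dilutes the serum by a fifth. Try PEG alone on scratched keratinocytes as well. Should either check fail, dilute serum to 25% and spin it for 18 hours at 120,000 × g instead.

Then collect from all six donors in the medium that passes, sequence a cell-free preparation alongside, and shortlist microRNAs that exceed that background and track with closure.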